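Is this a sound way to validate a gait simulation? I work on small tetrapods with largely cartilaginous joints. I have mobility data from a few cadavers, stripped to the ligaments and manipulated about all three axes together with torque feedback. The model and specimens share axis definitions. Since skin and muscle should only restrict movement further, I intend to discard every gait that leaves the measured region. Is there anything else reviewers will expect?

That rule can discard the way your animal really walks. Removing tissue does loosen a given joint, but your region describes only certain individuals, mounted a certain way and pushed only so far. In salamanders, everyday hip extension can lie about 20° outside such a region, and differences between cadavers can top 40°. The evidence is limited, and it is unclear whether anatomy, cautious loading or fixing mobile bones together is responsible. You therefore need to assess the margin for your own animal.

The strongest validation is a comparison with living bone orientations through a whole stride, ideally captured by biplanar radiography. For an extinct species, use the poses a living analogue adopts. Real gaits may use little of one axis while overrunning the end of another, so falling inside your region doesn't validate a gait either.

For any gait that leaves it, do the following.

1. Write down the extremes separately for every specimen, noting both other rotations. Inspect the endpoints, since two equally wide ranges can be offset.

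2. See how many samples lie near the problem pose and what torque ended the movement. Where material allows, increase the torque and throw out trials showing laxity or tears.

3. Express the problem pose and its nearest measured neighbour as rotation matrices A and B. Their separation is arccos((trace(AᵀB) − 1)/2), which is free of Euler-angle distortion.

4. Compare that separation with how far each cadaver falls outside the pooled others. With n specimens, another individual exceeds their maximum with probability 1/(n + 1), even under unbiased sampling. This cannot expose margins you missed in every specimen.

5. Show simulation results for both the measured limits and wider ones.

When the departure resembles the variation between specimens, report its size and describe the gait as unconfirmed but not ruled out. Save rejection for intersecting bones, dislocated joints and departures well past credible variation.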